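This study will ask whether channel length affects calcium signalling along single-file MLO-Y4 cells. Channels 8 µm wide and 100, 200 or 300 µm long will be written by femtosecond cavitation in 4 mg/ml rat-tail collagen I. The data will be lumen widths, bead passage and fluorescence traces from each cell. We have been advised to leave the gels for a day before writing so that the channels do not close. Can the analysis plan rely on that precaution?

Yes, it can. For this collagen and this channel size, writing at 24 hours gives lumens that stay open, whereas writing directly after thermal gelation gives channels that close during bubble collapse. Gel age will therefore be fixed by protocol, and no fresh-gel arm is needed.

Every chip will be cast the day before its laser session and held hydrated for 24 hours after setting. The times of gelation and writing will be recorded. The wait preserves the lumen, but its width still depends on dose and depth, so all channels will lie 50 µm deep and the dose for 8 µm will be calibrated there in equally aged gel.

No channel will be scored while bubbles remain. Width will then be measured by confocal reflectance, and continuity will be assessed with fluorescent beads of about 0.5 µm. Both measurements will precede seeding, since cells obstruct the beads. Channels that are visibly open and pass beads from end to end will be seeded and entered in the comparison of calcium signalling across lengths.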